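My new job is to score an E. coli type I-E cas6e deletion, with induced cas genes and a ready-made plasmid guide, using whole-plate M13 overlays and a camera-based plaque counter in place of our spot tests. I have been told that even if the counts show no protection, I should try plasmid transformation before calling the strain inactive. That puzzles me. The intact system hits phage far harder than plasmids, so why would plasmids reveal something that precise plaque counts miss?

The effect itself is clear. This kind of strain fails to protect against M13 plaques while reducing transformation by a target plasmid about tenfold. A camera counts the same plaques that I would, so it does not close the gap.

The cause is unsettled. A plaque develops over repeated infection cycles, which could hide weak interference, whereas a colony starts from one transformed cell. Alternatively, phage replication could outrun scarce guide-loaded Cascade inside the first infected cell. Under either account, a target-specific loss of colonies demonstrates activity, so I need not choose between them.

I need three plasmids compatible with the guide plasmid: an empty vector, a target with protospacer and functional PAM, and a target with a single protospacer change that abolishes recognition. I will induce mutant and parent, make competent cells, and electroporate 10 ng of each plasmid separately, in at least three repeats. Then I will compare selected colonies per microgram within each strain.

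I expect roughly 100-fold fewer target colonies in the parent. When the mutant also loses only target colonies, I will score it as weakened but active.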